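What links a cookie to a rat pup? An egg allergen assay can detect a smaller share of the egg in baked food at trace levels than at high ones. Nobody knows why, but a correction taken from a concentrated reference can wrongly clear a product.

In anaesthetised pups, slow cortical waves flip polarity deeper than in adults, because middle-layer currents are immature. An electrode positioned by adult landmarks stops short. The shared pattern is that a borrowed standard makes new cases seem like the old.

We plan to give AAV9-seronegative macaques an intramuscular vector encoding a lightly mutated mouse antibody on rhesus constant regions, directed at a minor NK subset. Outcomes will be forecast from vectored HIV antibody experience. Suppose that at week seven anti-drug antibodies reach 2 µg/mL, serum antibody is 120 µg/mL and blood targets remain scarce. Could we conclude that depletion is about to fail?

The forecast crosses from one class to another, as the others do.

| Source of rule | Applied to | Error |
|---|---|---|
| Concentrated egg | Trace egg | Recovery is overestimated. |
| Adult cortex | Pup cortex | Depth is underestimated. |
| Heavily mutated HIV antibodies | Lightly mutated chimera | Failure is probably overestimated. |

We could therefore abandon a working construct. Mutation is only the likely explanation, and the following time course has to be learned, since no analogy supplies it.

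Mouse variable domains are compatible with roughly nine months of depletion without immunosuppression. Anti-drug antibodies can peak at a few µg/mL near week seven and then subside. The evidence is limited to one antibody in a few SIV-infected animals, using rhesus IgG1 with half-life-extending LS substitutions, three miR-142 target sites and AAV9 at 3 × 10^12 genome copies/kg. Pilot that design, and keep sampling beyond week 13, when levels should settle. Declare failure if targets reappear, and blame rejection if anti-drug antibodies also rise as serum antibody collapses.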